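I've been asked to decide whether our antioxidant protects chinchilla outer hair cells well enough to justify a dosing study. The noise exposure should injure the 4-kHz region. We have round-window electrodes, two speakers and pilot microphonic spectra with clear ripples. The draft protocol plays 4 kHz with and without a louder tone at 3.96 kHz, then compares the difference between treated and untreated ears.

Protection will only show if that difference, the residual, has room to fall. A suppressor this close acts at the probe's peak, where currents largely cancel, so I expect a baseline about 18 dB below the probe-alone microphonic. The ripples don't reassure me, since something that small can make 2-dB ripples. After injury, both groups could sink into noise and look identical.

I'll put the suppressor at 4 kHz, because it selects the place, and lower the probe to 1.9 kHz. Currents at that place then add nearly in phase, leaving a residual only about 8 dB down and needing a tenth of the averaging.

I'll start with the probe at 30 dB SPL and the suppressor at 55, on separate speakers, and compute CM(probe) − CM(probe + suppressor) from complex microphonic amplitudes at 1.9 kHz. Half the difference between repeats estimates noise. Baselines must clear it by 6 dB, and I want much more for grading protection.

With this low probe, I'll also check neighboring frequencies for steep phase slopes suggesting neural contamination.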